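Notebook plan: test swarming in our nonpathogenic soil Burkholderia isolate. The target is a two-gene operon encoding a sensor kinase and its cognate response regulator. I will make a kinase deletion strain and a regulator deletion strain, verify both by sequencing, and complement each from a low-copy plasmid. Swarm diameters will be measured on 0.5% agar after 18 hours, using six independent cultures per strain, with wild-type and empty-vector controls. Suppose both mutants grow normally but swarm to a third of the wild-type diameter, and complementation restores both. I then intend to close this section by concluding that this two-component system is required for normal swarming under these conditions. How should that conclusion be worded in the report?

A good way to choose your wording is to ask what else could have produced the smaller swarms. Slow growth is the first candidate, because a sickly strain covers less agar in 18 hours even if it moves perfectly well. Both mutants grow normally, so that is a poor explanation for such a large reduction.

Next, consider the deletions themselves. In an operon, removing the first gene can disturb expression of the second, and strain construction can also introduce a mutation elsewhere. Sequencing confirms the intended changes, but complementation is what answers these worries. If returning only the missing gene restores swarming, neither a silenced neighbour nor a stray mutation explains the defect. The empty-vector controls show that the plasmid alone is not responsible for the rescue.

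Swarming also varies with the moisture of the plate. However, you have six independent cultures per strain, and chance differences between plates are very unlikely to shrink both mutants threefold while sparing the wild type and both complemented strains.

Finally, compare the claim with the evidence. Your plan deletes the two genes in separate strains, so each mutant still has one partner. Calling the system required predicts what a cell with neither would do. Are those situations equivalent?

They are only if the remaining protein does nothing by itself. A kinase without its regulator may phosphorylate other regulators. A regulator without its kinase may pick up phosphate elsewhere and, since many kinases also act as phosphatases, stay switched on. Either could disturb swarming in a cell that would manage well without the pair. Complementation cannot separate these explanations, because returning the missing gene also gives the leftover protein its partner back. Whether this happens in your isolate cannot be worked out from the single mutants. A strain lacking both might swarm normally.

Write: "Deleting either the kinase or the regulator alone reduced swarm diameter to about one third of wild type (0.5% agar, 18 hours) without affecting growth, and complementation restored swarming." Hold back the claim that the system is required until you have tested a double deletion alongside them.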